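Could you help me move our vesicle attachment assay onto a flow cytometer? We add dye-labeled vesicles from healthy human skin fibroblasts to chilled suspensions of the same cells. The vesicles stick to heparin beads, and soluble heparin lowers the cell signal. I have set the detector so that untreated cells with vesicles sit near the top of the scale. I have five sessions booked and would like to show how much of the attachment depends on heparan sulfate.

Lower that detector setting first. You need to digest heparan sulfate (HS), and with fibroblasts, removing it from either cells or vesicles can raise binding about 2- to 2.5-fold. Your brightest samples would run off scale. Heparin is more sulfated and less selective than HS, so it can block attachment even where native HS is a barrier.

1. Treat cells for one hour at 37°C with heparinase I at 1.2 milliunits/mL and heparinase III at 0.6. Prepare mock and chondroitinase ABC tubes alongside, harvesting all cells identically without proteases.
2. Adjust doses until antibody staining shows that HS is gone. A known HS-dependent ligand should lose most of its binding.
3. In a separate arm, treat labeled vesicles overnight at room temperature with half those concentrations. Repurify treated and mock vesicles by size exclusion, verify HS loss by ELISA, confirm unchanged size and brightness, and equalize counts.
4. Set the detector using a digested pilot. Check that it responds linearly from about 0.1 to 5 times the mock signal, then lock the settings. This step matters most, because clipped events cannot be recovered.
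5. Incubate chilled cells with about 5 × 10^10 vesicles/mL for one hour at 4°C. Wash, fix, and acquire with one single-cell gate.
6. Subtract the mean fluorescence of cells given no vesicles. Across independent paired runs, calculate exp(mean(ln(treated/mock))) and t-test the log ratios against zero.

A drop supports attachment through HS, while a rise supports a barrier. After a rise, screen immobilized matrix proteins such as collagen I and fibronectin, then remove candidates from cells. Broad proteases will not single out one partner.

The barrier evidence rests on one fibroblast line, and laboratories disagree, so let your pilot show how suspended cells behave. Uptake would need its own assay.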